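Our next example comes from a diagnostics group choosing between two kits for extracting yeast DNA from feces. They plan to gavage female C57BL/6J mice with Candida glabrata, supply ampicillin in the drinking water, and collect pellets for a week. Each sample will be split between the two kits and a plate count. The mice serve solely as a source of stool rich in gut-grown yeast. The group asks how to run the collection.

Use the ampicillin as planned, and count by ordinary serial dilution.

When would I tell you otherwise? I would object if the question depended on the resident bacteria, as it does when you ask how well a mutant competes with them. Even one antibiotic disturbs those competitors. You would then pilot plain water and look for only about a thousand CFU per gram of cecum. You would also prepare for clearance, since three-week untreated carriage rests on one facility and results elsewhere are mixed.

But these mice are only supplying yeast-rich material. Both kits receive the same homogenate, and no conclusion depends on an intact community. A high burden is what the group needs, and antibiotics help provide it.

First, acclimate the mice in filter-top cages on standard chow. Start ampicillin at 1 mg/mL in the water before dosing, and keep it fresh throughout.

Second, gavage 10⁸ cells once, and plate some inoculum to confirm that it is alive. Give separately housed controls the same water and a gavage of buffered saline. Their pellets will serve as negative material.

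Third, collect stool from each mouse on days 1, 3 and 7. Favor the later samples for extraction, because the first may contain inoculum that simply passed through.

Fourth, weigh and homogenize each sample, reserve equal portions for the kits, and spread tenfold dilutions on chromogenic Candida agar.

Fifth, multiply colonies by the dilution factor and the homogenate volume, then divide by the product of plated volume and sample mass in grams. That gives CFU per gram. Burdens vary between labs, so use the first counts to check that yours are high enough and that the controls are negative.

Finally, compare the kits' yeast DNA yields against those counts, and state in the report that the stool came from ampicillin-treated mice.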